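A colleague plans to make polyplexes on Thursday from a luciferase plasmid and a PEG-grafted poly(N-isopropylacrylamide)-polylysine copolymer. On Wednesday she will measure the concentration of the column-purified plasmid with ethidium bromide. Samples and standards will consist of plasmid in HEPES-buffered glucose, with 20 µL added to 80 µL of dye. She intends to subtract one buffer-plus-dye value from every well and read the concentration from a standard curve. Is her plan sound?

The single blank deserves a moment's thought, because copolymers of this family with 10 or 20 lysines can reduce ethidium fluorescence by around a quarter even when DNA is absent. In wells containing such a polymer, a dye-only blank may remove more background than is really there, and it is worth reading the polymer with dye at each concentration used.

Her Wednesday wells, however, hold only plasmid, buffer and dye. The copolymer does not meet the DNA until the following day. Buffer plus dye is therefore the correct background for both standards and samples, and she can work as follows.

1. Dilute a plasmid standard of known concentration in HEPES-buffered glucose to give a series covering the expected sample range. Use a standard of similar topology, since supercoiled and linear DNA can bind ethidium differently.
2. Make two or three dilutions of the new plasmid in the same buffer, so that at least one is likely to fall within that range.
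3. Dispense 20 µL of each standard, each dilution and plain buffer into replicate wells. Add 80 µL of the same dye solution to all of them.
4. Mix, give every well the same time in the dark, and read the plate at one gain setting.
5. Subtract the mean buffer-plus-dye reading from every standard and sample.
6. Fit net fluorescence against concentration over the linear part of the curve. For samples within it, calculate stock concentration as (net fluorescence − intercept)/slope, multiplied by the dilution factor.
7. Confirm that the usable dilutions agree, and average them.

Adding polymer controls to this plate would use up material to measure something that none of her samples contains. The plan is sound, and she should run it as written with her one dye-only blank.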